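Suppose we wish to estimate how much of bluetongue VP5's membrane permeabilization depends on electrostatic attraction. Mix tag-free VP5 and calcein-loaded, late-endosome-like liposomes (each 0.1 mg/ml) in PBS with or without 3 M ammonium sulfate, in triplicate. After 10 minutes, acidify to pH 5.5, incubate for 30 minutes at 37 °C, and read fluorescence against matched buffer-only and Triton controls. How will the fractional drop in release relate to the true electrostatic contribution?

Calcein is self-quenched inside liposomes and brightens when it escapes. Adding salt screens the attraction between protein and anionic lipids, so the drop in release can indicate an electrostatic contribution, provided that the protein remains soluble and the vesicles behave as before.

That condition is unlikely to hold here. Ammonium sulfate at 3 M is roughly 75% saturated, a concentration used to precipitate most proteins. Its ionic strength is about 9 M, whereas several hundred millimolar salt already gives strong screening. Could VP5 stay dissolved because it is only at 0.1 mg/ml? Dilution helps, but a membrane-active protein with amphipathic helices is a strong candidate for salting out, especially once acid exposes its hydrophobic surfaces. Aggregated VP5 would release little dye even if charge attraction played no part in its action. The salt will also shrink the liposomes osmotically. Matched buffer and Triton controls correct baseline leakage and maximum fluorescence, but cannot correct for missing active protein.

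A better comparison uses an NaCl series, roughly 0.15 to 0.6 M, with osmolarity balanced across the membrane, and a separate series varying the anionic lipid content. Spin protein-only samples under each condition and measure the VP5 left in solution.

As designed, the fractional drop will probably overstate the electrostatic contribution, and could approach 100% even if the true contribution is small. It cannot be used as an estimate of that contribution.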